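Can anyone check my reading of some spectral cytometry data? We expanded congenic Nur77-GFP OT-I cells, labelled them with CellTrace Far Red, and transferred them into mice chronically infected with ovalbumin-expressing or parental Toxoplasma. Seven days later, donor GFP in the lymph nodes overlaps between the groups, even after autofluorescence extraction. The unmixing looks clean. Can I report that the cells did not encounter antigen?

Your cells were expanded and then read a week after transfer. Under those conditions GFP can match between infections despite severalfold differences in division, so use the Far Red channel to decide.

Gate donors by their congenic marker and calculate the percentage that are as dim as unlabelled host CD8 cells. For each node type, subtract the parental group's mean from the ovalbumin group's mean. An excess that holds across experiments shows antigen-dependent stimulation, whatever GFP does. Keep the parental mice as your baseline, since non-draining nodes can be just as positive as draining ones.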